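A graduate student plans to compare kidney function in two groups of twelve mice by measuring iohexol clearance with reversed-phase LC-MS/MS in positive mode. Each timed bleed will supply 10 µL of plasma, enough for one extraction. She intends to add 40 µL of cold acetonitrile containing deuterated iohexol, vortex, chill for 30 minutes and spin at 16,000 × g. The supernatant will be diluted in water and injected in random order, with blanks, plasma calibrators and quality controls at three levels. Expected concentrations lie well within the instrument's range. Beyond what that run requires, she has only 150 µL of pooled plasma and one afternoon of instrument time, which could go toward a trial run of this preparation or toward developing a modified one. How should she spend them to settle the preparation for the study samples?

Iohexol is very polar and barely binds plasma proteins, so the main question is whether it stays dissolved when the sample becomes 80% acetonitrile. Some could be trapped in the wet protein pellet. If the chilling is done in a freezer, the liquid could also separate into two layers, with iohexol favoring the small watery one at the bottom. Either would lower the amount recovered.

However, the result is a ratio of iohexol to its deuterated form, and that standard arrives with the acetonitrile, before chilling and spinning. Once mixed, the two should divide almost identically between pellet and liquid. A little analyte might be trapped before mixing is complete, but the plasma calibrators undergo the same treatment. Losses should therefore cost signal without much affecting accuracy, and the expected concentrations leave signal to spare.

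Next, consider the injection. A polar compound delivered in strong solvent can run through a reversed-phase column with little retention, but her dilution in water addresses this. Iohexol also exists as slowly interconverting rotational isomers that may give two peaks. The standard does the same, so consistent integration should preserve the ratio. Salts and lipids that survive precipitation may suppress ionization, but a standard eluting alongside the analyte should be suppressed similarly. Blanks will reveal carryover, and random order keeps drift from imitating a group difference.

None of this gives her a defect for a modified preparation to fix. Developing one would divide about fifteen extractions between two methods and leave neither well tested. What remains unknown is whether this preparation performs well in her hands, on her column, and that is worth learning because each bleed can be extracted only once.

She should spend the afternoon on a trial of the preparation as written. One plasma blank, five calibrators and duplicate controls at three levels would use 120 µL, leaving a little for pipetting loss or a repeat. If the peaks are well retained and the controls fall within about 15% of their nominal values, as I think very likely, she should use it unchanged for the study.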